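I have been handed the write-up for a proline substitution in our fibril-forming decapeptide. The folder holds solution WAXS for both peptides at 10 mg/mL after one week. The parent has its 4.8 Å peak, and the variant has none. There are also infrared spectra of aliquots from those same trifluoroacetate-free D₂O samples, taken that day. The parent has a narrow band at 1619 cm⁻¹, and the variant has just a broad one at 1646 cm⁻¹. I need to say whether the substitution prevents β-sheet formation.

My first question is whether the variant could still contain sheets that the X-rays fail to reveal. That happens when β-sheet fibrils adopt a packing that gives no strand reflection. A peak around 6 Å, perhaps from stacked sheets, may then take its place. In such a sample, the amide I spectrum would still have a strong, narrow band close to 1620 cm⁻¹.

The variant has no such band. Its single broad absorption at 1646 cm⁻¹ is what I expect of disordered chains. The spectrum comes from the very preparation used for scattering, on the same day, so differences in concentration or aging cannot explain it away. The parent also shows that the measurement picks up sheets when they are there.

The ordinary interpretation therefore stands, and I have no reason to pursue alternative lattices. I will overlay the two WAXS curves, put the spectra beside them, and write: "Under these conditions, the proline substitution prevents β-sheet formation, as shown by loss of both the 4.8 Å reflection and the β-sheet amide I band."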